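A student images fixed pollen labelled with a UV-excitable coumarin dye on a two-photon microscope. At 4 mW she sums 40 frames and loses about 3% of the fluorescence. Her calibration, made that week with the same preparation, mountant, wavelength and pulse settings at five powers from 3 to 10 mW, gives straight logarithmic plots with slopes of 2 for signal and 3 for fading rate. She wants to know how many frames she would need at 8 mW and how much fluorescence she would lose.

Each frame yields a signal S proportional to P^s, where P is the power, and bleaches dye at a rate k proportional to P^b. When losses are small, collecting C photons takes N = C/S frames. The accumulated bleaching dose is kN = Ck/S, which is proportional to P^(b−s). Multiplying power by r therefore multiplies frame number by r^(−s) and dose by r^(b−s).

This calculation misleads when b = 3 is borrowed from a different dye. Fixed, mounted DAPI near 590 nm, for example, appears to have b no higher than 2, so a cube would overstate the cost of speed. Here both exponents come from the student's own preparation and settings, and her straight plots cover both powers. The ordinary square and cube rules apply.

With r = 2, signal per frame rises fourfold, so she needs ten frames. Fading per frame rises eightfold, so the dose doubles. Her present 3% loss corresponds to kN of about 0.03, and for exponential decay the new loss is 1 − exp(−0.06), or about 6%. She can use 8 mW if that loss is acceptable.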